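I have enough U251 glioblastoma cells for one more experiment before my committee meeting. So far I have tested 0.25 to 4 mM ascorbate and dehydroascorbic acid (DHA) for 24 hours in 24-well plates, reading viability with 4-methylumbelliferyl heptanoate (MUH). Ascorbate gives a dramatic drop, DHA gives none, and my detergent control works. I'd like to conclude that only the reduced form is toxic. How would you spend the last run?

Your word "only" rests on a flat DHA curve measured solely through esterase activity. In glioblastoma cells, that signal can hold steady while cell protein falls to around half of control. Confirming the ascorbate drop would leave this untested, because different assays can agree on ascorbate and still disagree on DHA.

Spend the run on the full DHA series, with ascorbate as a comparator. Prepare plates for both 24 and 48 hours, since the effect can be clearer later, and keep controls within linear range. Read MUH as before, then immediately wash twice with cold PBS, fix in 10% trichloroacetic acid at 4 °C for 30 minutes, and stain the same wells with sulforhodamine B (SRB). Count cells in parallel wells from before dosing. Evidence for the mismatch covers few lines, so let your own counts decide.

Show both assays as blank-corrected percentages of control at every dose. If SRB and counts decline modestly under flat MUH, tell your committee that DHA is active but weaker than ascorbate. Claim killing only with a dead-cell stain.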